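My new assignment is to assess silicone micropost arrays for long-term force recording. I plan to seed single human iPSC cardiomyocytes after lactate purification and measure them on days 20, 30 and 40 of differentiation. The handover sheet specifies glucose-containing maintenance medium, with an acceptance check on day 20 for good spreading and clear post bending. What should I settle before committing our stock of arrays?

Micropost forces come from tip deflection multiplied by post stiffness, so I only get a number while a cell holds on and beats. A late average describes whichever cells are left.

That makes me wary of approving everything on day 20. On hydrogels, single lactate-purified cardiomyocytes switched back to glucose can be larger and stronger at that age, yet decline and drop out earlier than those continued in lactate. Even there, labs get different results. On silicone posts it is a risk I need to test, or I might blame the arrays for a feeding problem.

I'll spend a few arrays on one batch, half in our glucose medium and half in glucose-free RPMI/B27 with glutamine and 4 mM sodium DL-lactate. About 100 cells from each half will be paced at 1 Hz on all three dates. I'll note each cell's force, whether it detaches and whether it stops beating, then finish with viability staining.

If both groups fare badly or mainly come off, I'll work on the coating first. If lactate keeps more force and more cells in two batches, I'll change the sheet. Otherwise, glucose stays.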